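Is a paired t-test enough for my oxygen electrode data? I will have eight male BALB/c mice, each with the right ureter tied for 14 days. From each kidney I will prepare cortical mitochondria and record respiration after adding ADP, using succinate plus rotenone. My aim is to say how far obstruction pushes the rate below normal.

Testing right against left is the natural first choice, but it will understate the loss. Your left-kidney mitochondria will themselves run at about half the normal rate in this assay. Pairing subtracts that shared deficit away, so even identical rates would not mean healthy kidneys.

Add sham-operated mice harvested on day 14, and analyze sham, contralateral and obstructed kidneys as three groups. Check the left kidney against sham for everything you measure, because some of its readouts stay normal while others fall. Report obstructed minus sham as your answer.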